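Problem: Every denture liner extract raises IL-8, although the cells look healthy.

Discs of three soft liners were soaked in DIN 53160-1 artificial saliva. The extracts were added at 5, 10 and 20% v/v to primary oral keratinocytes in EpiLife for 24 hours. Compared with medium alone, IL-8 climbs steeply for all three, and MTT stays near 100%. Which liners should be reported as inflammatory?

The saliva percentage rises with the dose, and the control contains none. Even this protein-free recipe, at 5–20%, can raise monolayer IL-8 as much as roughly 15-fold without lowering viability. No liner can be judged yet.

1. Test disc-free saliva at 1, 2.5, 5, 10 and 20% against medium. Assay supernatants neat, 1:5 and 1:25.
2. Divide each blank by the medium control. Keep the highest percentage within a tolerance set beforehand from control variability.
3. If none passes, extract in medium or change models. Full-thickness oral tissue with complete saliva, containing mucin and enzymes, is preferable where feasible. Tissue tends to show no consistent IL-8 rise, but needs its own blank titration because IL-6 and 8-isoprostane can shift.
4. Repeat the liner series with equal total saliva at every dose. Report extract divided by matched blank, alongside absolute concentrations and the blank-to-medium ratio.

Confirm that a known inflammatory stimulus remains clearly detectable in that vehicle. Evidence for the size of the background is limited, so check it in additional donors.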